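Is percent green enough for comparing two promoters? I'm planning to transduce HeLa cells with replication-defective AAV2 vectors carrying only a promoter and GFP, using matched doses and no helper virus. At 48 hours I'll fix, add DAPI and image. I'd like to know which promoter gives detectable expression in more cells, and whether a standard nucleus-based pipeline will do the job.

Yes, a standard pipeline will do. Counting green cells can fall short with a reporter virus that fuses and kills cells. MHV-A59-GFP in L929 fibroblasts produces some syncytia without GFP, possibly lost as the cells die, and that justifies looking separately for clustered nuclei.

Your vectors carry only GFP and cannot replicate. They won't fuse the monolayer or start a lytic infection, so that concern doesn't apply. A cell without detectable GFP is a true negative for the question you are asking.

Segment nuclei from DAPI, measure GFP in and just around each one, and set a threshold using untransduced wells. Keep exposure and threshold identical for both promoters. Divide positive cells by total nuclei in each well, and compare replicate wells, ideally at a few doses so that both vectors aren't saturating. Report the nuclear counts too, and add GFP intensity per cell if you also care about expression strength.

Go ahead with percent green as your main readout.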